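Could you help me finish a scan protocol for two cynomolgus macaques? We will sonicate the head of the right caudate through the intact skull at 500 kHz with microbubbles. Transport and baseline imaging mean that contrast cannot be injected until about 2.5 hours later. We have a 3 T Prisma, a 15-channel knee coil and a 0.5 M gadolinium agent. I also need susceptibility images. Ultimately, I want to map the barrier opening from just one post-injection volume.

Make that volume a T1-SPACE, meaning T1-weighted 3D turbo spin echo with variable refocusing flip angles. You will probably be looking for scattered, low-level enhancement while the blood still contains contrast. On MPRAGE, such patches can be hard to tell from surrounding tissue. FLASH fixes only the background, leaving bright vessels to enlarge your map. SPACE also removes much of the signal from flowing blood, making leaked agent easier to identify.

1. Finish the susceptibility images and an MPRAGE for alignment before any gadolinium is given.
2. Prescribe SPACE transversely, with right-to-left phase encoding and prescan normalization. Enter TR 700 ms, TE about 6.4 ms, a field of view of 128 × 128 × 96 mm and 0.5 mm isotropic voxels. Your coil is suitable.
3. Begin with the bandwidth, echo train length and flip-angle schedule in the Siemens T1 preset. Smeared foci call for a shorter train, whereas grainy images call for more averages.
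4. Deliver 0.2 mL/kg of your agent, which equals 0.1 mmol/kg. Openings can still be seen with your 2.5-hour wait.
5. Repeat the scan during a pilot to decide how long to wait after injection. Lock both waiting times from then on.
6. Overlay SPACE on the MPRAGE and delineate enhancement wherever the beam passed. The skull may break up the focus, and the putamen is often involved.
7. Look for dark major vessels and no comparable foci on the left. Follow doubtful spots through axial, coronal and sagittal slices, since choroid plexus and slowly draining veins may be bright.

This advice rests on sparse visual evidence and the physics of blood suppression, and not every lab finds an advantage. Validate it early by adding a gradient echo scan after contrast, taking turns over which goes first. Compare (target mean − mirrored mean) / noise standard deviation between the two.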